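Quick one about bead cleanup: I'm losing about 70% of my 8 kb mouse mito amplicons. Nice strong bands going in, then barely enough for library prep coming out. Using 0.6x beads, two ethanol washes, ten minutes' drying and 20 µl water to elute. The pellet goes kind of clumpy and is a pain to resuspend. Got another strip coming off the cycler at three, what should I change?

Cut the drying time first. Ten minutes is probably overdrying the beads, and long DNA comes off a dried pellet very slowly. Slow elution is the next suspect, followed by incomplete binding. The 0.6x ratio is fine for 8 kb.

For the three o'clock strip:

1. Bring the beads to room temperature and vortex the stock well. Add 0.6x based on the actual PCR volume, mix thoroughly and bind for 10 minutes.
2. Leave on the magnet until completely clear, and save the supernatant.
3. Wash twice for 30 seconds with freshly made 80% ethanol, without disturbing the pellet.
4. Spin briefly, return to the magnet and remove the last ethanol with a P10. Dry for only 30 to 60 seconds, so the pellet is still dark and has no cracks.
5. Add 20 to 25 µl of 10 mM Tris, pH 8 to 8.5, which elutes more reliably than water. Flick or pipette gently until the beads disperse.
6. Incubate at 37°C for 10 to 15 minutes, flicking occasionally, before going back on the magnet. Some clumping is normal with plenty of long DNA, so give it longer if needed.

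Try one tube first, and measure total nanograms before and after by Qubit, since NanoDrop greatly overestimates DNA in raw PCRs. Around 70 to 80% recovery is good.

If it is still low, elute the same beads again and run that on a gel beside the saved supernatant. Product in the second eluate means you need more elution time or volume. Product in the supernatant means binding failed, so add beads to bring it to 0.8x to 1x, using a fresh bottle if yours is old or has been frozen. As a fallback, a PCR cleanup column rated to 10 kb will work, with warm elution buffer.

If you still have the earlier beads, soak them in Tris at 37°C for 30 minutes now. You may get much of that DNA back.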